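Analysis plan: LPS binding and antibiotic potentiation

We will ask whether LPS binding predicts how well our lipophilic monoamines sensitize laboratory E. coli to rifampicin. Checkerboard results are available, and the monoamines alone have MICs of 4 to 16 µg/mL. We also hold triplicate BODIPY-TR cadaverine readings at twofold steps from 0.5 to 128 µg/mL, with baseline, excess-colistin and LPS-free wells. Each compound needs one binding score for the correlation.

The usual choice would be the top-dose response or the area under the whole curve. We will use neither, because these compounds can lose signal from around twice their MIC, which could hide or invert the correlation. Probe self-quenching in mixed compound–LPS micelles is the likely cause. LPS-free wells cannot detect that, and the loss can start below a compound's critical micelle concentration.

Responses will be calculated as 100 × (F − F0)/(Fref − F0), with F denoting the sample, F0 the LPS-plus-probe baseline and Fref the colistin reference. We will begin with one eighth to one times each MIC, where substantial displacement can already occur. Because support for that window is slim, each full curve will be inspected for its own turning point.

Points that decline beyond replicate error will be reported as suspected quenching and omitted from fits. Peaks will not be interpreted as saturation. The binding score will be the interpolated response at one molar concentration lying on the rising portion for all compounds. We will fix that concentration before correlating scores with potentiation.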